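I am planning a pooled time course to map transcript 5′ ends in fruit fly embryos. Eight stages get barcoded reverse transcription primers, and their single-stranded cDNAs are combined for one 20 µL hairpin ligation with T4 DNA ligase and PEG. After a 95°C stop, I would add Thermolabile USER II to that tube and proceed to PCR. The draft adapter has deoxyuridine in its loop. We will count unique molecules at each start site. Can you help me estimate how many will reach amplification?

Unique-molecule counts depend on how many templates can be amplified, and a ligated hairpin amplifies poorly until it is opened. Digesting inside the heat-stopped ligation opens only about 10%, even though unligated adapter cuts well in ligation buffer. Pooling does not avoid this, and more enzyme is not a proven remedy.

Exchange the mixture first. Add 30 µL water to the cooled pool, bind it to RNA Clean & Concentrator, wash, and recover it in 16 µL water. Treat with 2 µL USER II (1 U/µL) and 2 µL of 10× CutSmart at 37°C for 15 minutes. Follow with a second column to clear adapter pieces. Also move the deoxyuridine into the paired stem, where it is cut more efficiently.

Your estimate is then:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Allowing roughly 0.9 per column and a little less for cleavage, expect about 70% of ligated molecules. Those values come from model substrates, and trace samples may recover less, so test a similar amount of product-length oligonucleotide. Set your cycle number afresh to avoid overamplification.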